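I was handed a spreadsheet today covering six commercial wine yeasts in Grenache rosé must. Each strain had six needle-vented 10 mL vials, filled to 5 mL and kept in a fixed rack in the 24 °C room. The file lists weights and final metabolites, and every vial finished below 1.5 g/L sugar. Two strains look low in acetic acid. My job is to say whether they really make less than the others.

Shaking vials like these increases replicate scatter and shifts their chemistry. At 5 mL, acetic acid usually drops. At 3 mL, it and acetaldehyde climb far above wine levels, although mean CO2 curves match larger shaken vessels.

These held 5 mL in a fixed rack, the most repeatable setup tested, so shaking cannot explain the low values. I will compare strain means by ordinary analysis of variance with pairwise intervals. Since labs report mixed experience, I will check our replicate spread as I go, then report any clear differences as strain effects.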